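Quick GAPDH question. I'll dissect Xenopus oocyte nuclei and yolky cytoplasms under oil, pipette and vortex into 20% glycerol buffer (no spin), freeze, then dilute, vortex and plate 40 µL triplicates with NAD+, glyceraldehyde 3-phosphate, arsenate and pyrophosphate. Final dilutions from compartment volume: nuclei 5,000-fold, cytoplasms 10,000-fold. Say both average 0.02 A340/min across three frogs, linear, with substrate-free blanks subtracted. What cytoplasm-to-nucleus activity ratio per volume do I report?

The obvious reading is 2:1. The wells give equal rates, but the cytoplasm was diluted twice as much. Multiplying back gives 200 A340/min for undiluted cytoplasm and 100 for nuclei, and with matching well volumes, the path length and NADH extinction coefficient cancel.

What could undo that is uneven sampling, since without a spin you carry over yolk, filaments, nucleoli and chromatin. To distort the ratio, though, much of the enzyme would have to sit in a few clumps that your pipette consistently caught or missed. GAPDH is largely soluble, and pipetting, freezing, vortexing and diluting thousands of times should spread it well, including enzyme loosely bound to filaments. Each 40 µL aliquot represents 4 nL of cytoplasm or 8 nL of nucleus, so the debris is extremely dilute and displaces almost no liquid. An occasional clump would add scatter among the triplicates, but is very unlikely to create a twofold difference averaged over three frogs. The linear traces and substrate-free blanks also argue against settling yolk contributing to the slopes.

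Calculate the ratio for each frog and give the mean and spread with n = 3, stating that the cytoplasmic volume includes yolk. The straightforward reading holds, so report a cytoplasm-to-nucleus GAPDH activity ratio of about 2:1 per unit volume.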